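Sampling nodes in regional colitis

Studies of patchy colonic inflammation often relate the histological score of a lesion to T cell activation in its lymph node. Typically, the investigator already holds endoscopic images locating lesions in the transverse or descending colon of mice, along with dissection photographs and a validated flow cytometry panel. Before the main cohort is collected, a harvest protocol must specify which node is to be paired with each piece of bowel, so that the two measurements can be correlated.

Establish the pairings in pilot animals using black Chinese calligraphy ink. Under anesthesia, display the nodes, begin recording, and introduce 10 µl beneath the serosa through a fine needle held level, bevel uppermost. A small bleb confirms placement. The ink remains localized and reaches its node in seconds, and a photograph at one minute documents the route. The transverse colon normally pairs with the smaller colonic node and the descending colon with the caudal node. Harvest these individually in the main cohort.

Other common tracers undermine the pairing. Evans blue and Chicago blue at 2% disperse widely, encouraging collection of unrelated nodes that can obscure a correlation. India ink and graphite suspension, despite resembling calligraphy ink, leave a stationary deposit and identify no node.

Support for these distinctions is qualitative and extends to only one brand of each ink. AMI is a working calligraphy brand, but any purchase should first produce a compact ileal deposit and a darkened lymphatic and node within a minute. Because inflammation may alter drainage, check the pairings in affected animals too.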